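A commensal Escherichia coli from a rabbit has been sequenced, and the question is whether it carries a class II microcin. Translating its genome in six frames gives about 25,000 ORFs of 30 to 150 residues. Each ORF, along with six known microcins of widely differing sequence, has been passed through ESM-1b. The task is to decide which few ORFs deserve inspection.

Averaging residue embeddings gives each peptide a vector with both length and direction. For query q and ORF x at angle θ,

‖q − x‖² = (‖q‖ − ‖x‖)² + 2‖q‖‖x‖(1 − cos θ).

Cosine retains only θ, as does Euclidean distance after normalization. Unrelated ORFs with similar directions could therefore outrank a microcin for every query, making an empty shortlist uninformative. Hence sort unscaled vectors by ascending ‖q − x‖ or Σ|qᵢ − xᵢ|.

This explanation is untested and laboratories disagree, so verify that known microcins recover each other in the top five genome-wide, self-matches aside.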